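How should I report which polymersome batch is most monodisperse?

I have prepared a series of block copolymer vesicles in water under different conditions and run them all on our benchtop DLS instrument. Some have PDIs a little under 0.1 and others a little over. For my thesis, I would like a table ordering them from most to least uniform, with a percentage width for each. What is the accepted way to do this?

Fit a vesicle model to small-angle X-ray scattering from each batch, and order your table by the radius standard deviation divided by the mean radius. Pair that with transmission electron microscopy to catch small spheres that the fit would miss.

Your PDIs cannot supply this ordering. They are swayed by stray aggregates and largely overlook small objects, so a batch under 0.1 may be broader than one above it. Nor is √PDI a trustworthy percentage width. If you only have DLS, tabulate z-average and PDI, and state that uniformity remains unresolved.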